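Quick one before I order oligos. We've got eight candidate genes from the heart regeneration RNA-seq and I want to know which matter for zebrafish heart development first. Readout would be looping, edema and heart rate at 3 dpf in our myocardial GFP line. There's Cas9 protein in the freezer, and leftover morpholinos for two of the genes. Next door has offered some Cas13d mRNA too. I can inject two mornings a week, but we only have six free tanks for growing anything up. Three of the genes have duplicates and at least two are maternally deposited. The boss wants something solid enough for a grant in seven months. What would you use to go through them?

I'd screen all eight as F0 Cas9 crispants, which needs no tanks, then raise lines for the best two.

- Order three guides per gene against early shared exons or key domains. Inject about 1 nl of pooled RNP at the one-cell stage, starting near 5 µM and titrating with a tyr control.
- Target the duplicates singly and together, keeping total RNP constant.
- Score about 30 embryos in each of three clutches, blind, against siblings injected with control guides that cut. Standardize temperature and tricaine for heart rate, and check looping at 2 dpf too.
- Sequence a few embryos to confirm editing, and repeat hits with independent guides, since edema is a common injection artefact.
- Add Cas13d for the maternal genes, because Cas9 leaves deposited RNA intact. Confirm knockdown by qPCR, and remember that maternal protein survives both.

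Use the morpholinos only as supporting evidence, since their toxicity mimics your readout.

The screen should take about two months. Raise founders as soon as a hit repeats, at a lower dose if it's lethal, with three tanks per gene. Intercrossing them around month five or six should give you genotyped mutant embryos for the grant, whereas clean F2s will probably come too late.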